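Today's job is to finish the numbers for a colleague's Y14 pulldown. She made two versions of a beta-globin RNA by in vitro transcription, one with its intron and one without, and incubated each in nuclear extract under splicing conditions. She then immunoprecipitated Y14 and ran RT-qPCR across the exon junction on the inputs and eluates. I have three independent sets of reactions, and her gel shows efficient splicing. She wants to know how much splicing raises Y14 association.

Is the intronless RNA a fair denominator? It would worry me if I were using a cellular mRNA to stand for zero binding. In cells, eIF4A3 and Casc3 crosslink to single-exon transcripts, so dividing by one can shrink real enrichment. Reports differ on individual transcripts, which is why such a negative needs checking against a control IP and depletion.

These, however, are in vitro splicing reactions comparing the same RNA sequence with and without a history of splicing. Any Y14 that associates without splicing belongs in the baseline she wants. The intronless version is the right control, and I can use it as she intended.

For each RNA, I will calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), with f being the input volume over the volume used for the IP. The junction assay keeps leftover precursor out of the comparison. Then I will divide spliced by intronless within each set, average the three log ratios, and send her the fold increase due to splicing with its spread.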